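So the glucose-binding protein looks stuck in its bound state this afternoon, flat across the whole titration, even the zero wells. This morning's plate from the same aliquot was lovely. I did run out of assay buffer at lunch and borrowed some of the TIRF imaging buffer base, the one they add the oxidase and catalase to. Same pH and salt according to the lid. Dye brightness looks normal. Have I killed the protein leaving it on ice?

Your protein is probably fine, and the borrowed buffer very likely contains glucose. The oxidase in that oxygen scavenging system needs glucose as its substrate, and people commonly put it in the base and add the enzymes just before imaging. Recipes run from about 0.4 to 10% w/v, or roughly 20 to 550 mM, which would saturate a typical glucose-binding protein in every well, including the zeros. That fits a flat, bound-state signal with normal dye brightness much better than a few hours on ice does.

Ask whoever made it for the full recipe, or dip a glucose test strip in it if you have one. The quickest direct check is to make a little fresh assay buffer and run three conditions from the same aliquot: fresh buffer alone, fresh buffer with saturating glucose, and borrowed buffer alone. If the first reads like this morning's zeros and the other two read as bound, you have your answer and can rerun the plate.

Remake everything that touched the borrowed buffer, including the protein working dilution and the glucose standards, and use a new plate and reservoir. Even a thousandfold dilution leaves at least 20 µM glucose, which is plenty for a tight binder. This afternoon's plate isn't worth trying to rescue.

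If you diluted the whole aliquot into it, thawing another is easiest. If the protein is precious, pass it through two successive desalting columns or dialyze overnight with three large buffer changes. Dialysis is the safer choice for a high-affinity variant, and you can tell it has worked when the zero-glucose signal returns to this morning's value.

Only if untouched protein is still unresponsive in fresh buffer would I suspect the aliquot. In that case, compare it with a newly thawed one, after checking that the reader settings match this morning's.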